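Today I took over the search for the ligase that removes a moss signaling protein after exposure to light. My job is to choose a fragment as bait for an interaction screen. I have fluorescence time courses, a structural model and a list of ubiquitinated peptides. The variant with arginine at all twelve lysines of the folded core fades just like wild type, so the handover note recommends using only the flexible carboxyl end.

A quick bait design could leave out the very region that controls removal, and I would spend the screen collecting irrelevant partners. The recommendation assumes that twelve substitutions must reveal any effect that one would have. Yet a stabilizing change can be canceled by its companions, perhaps through a weakened fold. I don't know how common that is, and it doesn't prove the site is in the core.

Before choosing, I'll return to the raw images and compare mutant and wild-type brightness before the light treatment. Low signal would further weaken the negative, but I need new constructs either way. I'll rank lysines from the peptide list, keeping core sites eligible, and make the top singles plus one small set with few core changes. Then I'll score retention in matched cells across independent lines and split any positive set into its likeliest site and the remainder.

The ligase may bind somewhere other than the lysine it modifies, so even a mapped site only guides fragment choice. Full-length protein stays in the bait plan.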